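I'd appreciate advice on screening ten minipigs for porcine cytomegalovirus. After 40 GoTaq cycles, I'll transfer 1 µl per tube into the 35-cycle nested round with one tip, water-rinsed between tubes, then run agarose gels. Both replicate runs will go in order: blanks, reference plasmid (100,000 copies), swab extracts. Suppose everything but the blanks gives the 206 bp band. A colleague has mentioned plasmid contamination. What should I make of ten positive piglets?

For the plasmid to explain ten positives, it needs a route into every sample, and your shared tip provides one. After 40 cycles, the reference tube could hold roughly ten billion amplicons per microlitre. Even if rinsing left only a millionth of that, thousands would enter the next reaction, and 35 nested cycles can detect a handful. The tip then carries residue down the row, along with product from any truly positive pig.

The blanks cannot reveal this because they are transferred before the tip touches the plasmid product. The replicate repeats the same order, so agreement adds no reassurance, and carryover gives the same 206 bp band as virus. Porcine cytomegalovirus is common, so the pigs could be infected, but you would expect this gel even if none were.

Repeat from the original extracts with fresh reagents, a new filter tip for every transfer, blanks between samples and the plasmid last. Until then, the ten positives are uninterpretable, and each piglet's status is unknown.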